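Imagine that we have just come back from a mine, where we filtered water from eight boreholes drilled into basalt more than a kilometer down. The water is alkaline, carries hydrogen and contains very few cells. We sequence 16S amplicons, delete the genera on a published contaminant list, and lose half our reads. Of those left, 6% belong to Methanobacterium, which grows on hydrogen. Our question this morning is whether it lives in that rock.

It is tempting to say yes. But those lists were drawn mainly from surveys of bacteria, and extraction blanks can also yield archaea, including methanogens. A contaminating methanogen passes straight through the filter and then happens to suit our chemistry. We have even enlarged it. Removing a fraction f of the reads multiplies what remains by 1/(1 − f), so our 6% began as 3%.

So what do we do? First, we sequence our own controls: field blanks, the mine's service water, extraction blanks and no-template reactions. Send them even when you see no band.

Second, and this matters most, we amplify them with every primer set used on the samples. A blank tested only for bacteria tells you nothing about archaea. Some broad V4V5 primers cover both, so check yours.

Third, before filtering, we compare samples and controls at single-nucleotide resolution, looking at counts and prevalence. A variant shared with laboratory blanks points toward the laboratory. One shared only with field controls points toward sampling.

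Fourth, we investigate before deleting. Aerosols and barcode errors can move real sequences into blanks, so ask whether a neighboring or co-sequenced sample is rich in that variant. Inspect the listed genera too, because reads below roughly 97% identity to their references may be misclassified residents.

Fifth, we get a second opinion, perhaps from SourceTracker with the controls as sources. Its "unknown" fraction can still hide contaminants we never sampled, so back up important taxa with independent extractions, genomes or cultures.

Finally, we choose our words. Variants that recur in samples and are absent from suitable controls are probable residents. Those comparably represented in controls are possible contaminants. With no controls, report the percentage and say that the origin is unresolved, despite the chemistry. Sequencing leftover reagents from the same lots helps partly.

We do not know where the methanogens in blanks come from, how common they are, or what abundance is safe. Ours may well be real, and our own controls are how we check.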